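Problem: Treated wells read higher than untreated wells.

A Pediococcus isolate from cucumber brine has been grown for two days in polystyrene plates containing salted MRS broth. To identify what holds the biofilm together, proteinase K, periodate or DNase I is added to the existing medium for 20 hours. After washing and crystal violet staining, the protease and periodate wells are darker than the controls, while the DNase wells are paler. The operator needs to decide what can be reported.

The usual approach is to convert each absorbance to percentage removal and discard negative values as errors. This assumes constant dye binding, but absorbance is roughly retained biomass multiplied by dye bound per unit biomass. Cutting proteins or sugars may leave a looser, attached layer that stains more strongly.

The pale wells are the best lead. Extracellular DNA may be the scaffold at two days, and DNase can act despite salty spent broth. Evidence for this pattern is limited and the loosening mechanism is unproven, so check your strain as follows.

1. Extract matrix from density-matched biofilm and planktonic cells with cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, making DNA worth considering as the scaffold.
2. Run a growth time course and stain some wells at dosing. If biofilm is still accumulating, the treatment tests development as well as removal.
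3. Give each reagent a complete buffer control and cell-free blanks. Match any SDS in the protease stock, because it can bind crystal violet.
4. Photograph the wells before dissolving the stain. Wider coverage may reveal rearrangement.
5. Calculate R = (treated absorbance − its blank) / (buffer control absorbance − its blank), and use a two-sided test. Values below one support a role for the target in building or retaining biomass. Values near one are inconclusive until the reagent is shown to work in that medium. Values above one prove neither growth nor absence of the target.
6. Check increases by attached cell counts or confocal biovolume. Equal or reduced biomass points to altered dye binding. Greater biomass points to growth or better retention during washing.

Report increases along with decreases, and state the treatment conditions. Dosing at inoculation or briefly treating washed biofilms may give another pattern.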